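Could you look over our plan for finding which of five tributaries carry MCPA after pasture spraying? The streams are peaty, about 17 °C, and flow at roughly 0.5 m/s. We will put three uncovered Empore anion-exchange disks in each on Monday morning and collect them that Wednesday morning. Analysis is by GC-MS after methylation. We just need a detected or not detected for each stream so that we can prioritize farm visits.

Your signal arises as dissolved MCPA, an anion at ordinary stream pH, reaches the disk and binds to its positively charged sites. An uncovered face collects it quickly, which helps detection.

Bare disks become troublesome when left in fast water for around a week or more, because they can weaken until they are hard to process. Monday to Wednesday is only two days, comfortably within the one to four days that suit bare screening. Go ahead as planned.

1. Condition the disks with acetone, methanol, water, 1 M sodium hydroxide and water, in that order. Keep them wet until they are submerged.
2. Spike spare conditioned disks with MCPA, dry them, and elute each with 10 mL of 9:1 ethyl acetate/acetic acid. Confirm that recovery is adequate before interpreting any negative result.
3. Take a field blank along on Monday. Secure three samplers in each tributary where they will stay underwater, and record the time.
4. Collect them on Wednesday, noting the time and the condition of each disk. Peaty water may stain them brown, which alone is no reason to reject them.
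5. Dry and elute the samples and blank as you did the spiked disks. Evaporate all the acetic acid before methylation, then run the extracts alongside methylated standards.
6. Report a detection when retention time and ion ratios match the standard and the signal exceeds your blank-based detection limit. Compare the three replicates, and resample wherever they disagree.

Visit the catchments with confirmed detections first. A negative means that MCPA was not detected during those two days, so note whether any rain fell to wash it off the pasture. There is no need to add protective membranes, which would only slow uptake during this short exposure.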